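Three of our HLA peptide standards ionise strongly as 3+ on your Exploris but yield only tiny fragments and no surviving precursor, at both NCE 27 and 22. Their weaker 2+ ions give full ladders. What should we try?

Try much lower collision energy on the 3+ ions, around NCE 16 as a first guess. Tiny fragments with no surviving precursor suggest that even 22 is too high. Count each peptide's Arg, Lys and His. With fewer than three, the 3+ has a proton that no basic side chain holds, so it breaks easily and its first fragments break again.

Ask for one targeted run with separate scans from NCE 8 to 22 in steps of 2, plus the 2+ at 27 for comparison. Make sure the list specifies charge 3, because the charge affects the applied energy. For each peptide, choose the setting where the fifth strongest fragment of three or more residues is most intense, including doubly charged b and y ions, and check that its signal falls on both sides. Several good fragments can be abundant at these energies, so don't go higher just to use up the precursor.

Include a scan at minimum collision energy too. If the precursor is missing even there, it may be breaking up during isolation or transfer, so check the isolation m/z and try mild trapping if the instrument offers it. Also confirm that each 3+ coelutes with its 2+ and gives the same neutral mass, to exclude an impurity.

If no energy gives a useful ladder, use the 2+ ions. A weaker precursor with good fragments often gives the better detection limit, which a short dilution series in HLA matrix will settle. If these peptides also matter in data-dependent discovery runs, try giving 3+ precursors an additional scan at lower energy, since endogenous peptides may be getting missed for the same reason.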